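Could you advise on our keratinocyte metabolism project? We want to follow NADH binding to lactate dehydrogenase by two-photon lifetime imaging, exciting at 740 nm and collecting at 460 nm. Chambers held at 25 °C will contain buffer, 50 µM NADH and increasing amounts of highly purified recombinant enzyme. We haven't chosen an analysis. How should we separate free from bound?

Naming decay components requires knowing what emits, since any stray fluorophore in the band gets counted as target. Cytometrists see this when a fluorescent drug makes negative cells look reporter-positive. Inside keratinocytes, keratin's 1.5 ns emission similarly inflates apparent bound NADH, especially with excitation from about 780 nm.

Your chambers, however, hold a defined solution. There is no cellular material, and although purified proteins can also fluoresce under two-photon excitation, you can measure the enzyme alone at each concentration. Provided that those blanks are negligible, the standard analysis applies.

Fit two exponentials convolved with the instrument response. Assign the fast component, around 0.4 ns, to free NADH and the slower one to bound NADH, then plot the slow amplitude fraction against enzyme concentration.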